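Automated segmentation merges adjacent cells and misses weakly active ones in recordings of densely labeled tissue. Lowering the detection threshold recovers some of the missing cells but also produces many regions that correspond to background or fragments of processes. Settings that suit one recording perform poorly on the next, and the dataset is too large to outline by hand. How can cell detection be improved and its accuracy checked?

The best first step is to replace intensity thresholding with detection that uses both activity and shape. Neighbors that merge in an average image usually have different time courses, while weakly active cells often remain visible anatomically. For two-photon data, I'd run Suite2p, add Cellpose detections from the mean image, and remove duplicates. For one-photon data with strong background, CNMF-E is the better starting point.

Check motion correction first, using nonrigid registration if needed, because residual movement blurs boundaries and creates false activity. Set the expected cell diameter from actual measurements, and bin in time to roughly the indicator's decay constant. Expressing thresholds relative to local noise and matching pixel scale helps settings transfer between recordings.

Then detect permissively and filter afterward. A classifier trained on a few hundred accepted and rejected regions can remove background and fragments using size, compactness and trace statistics. If merges persist, tighten the merging criterion and check whether the two halves of suspect regions have independent transients. If visible cells are missed, fine-tune Cellpose on a handful of corrected images. Subtract neuropil before judging activity, with 0.7 a usual starting coefficient for two-photon data.

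To measure accuracy, annotate every cell in about ten small patches spanning animals, depths and image quality, using the movie alongside mean and correlation images. Have two people label independently, since their agreement sets a realistic target. Tune on some recordings and test on others. Match regions one to one, for example at an intersection over union of 0.5, and report precision, recall, merges and splits, listing weak cells separately. Adding simulated cells of known amplitude to real movies reveals the detection limit.

Finally, freeze the settings, inspect an overlay from each recording, and compare error rates across experimental groups, because reduced activity can masquerade as fewer cells. If the tissue remains too crowded, use a soma-targeted indicator, a red nuclear marker or sparser labeling in future experiments.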